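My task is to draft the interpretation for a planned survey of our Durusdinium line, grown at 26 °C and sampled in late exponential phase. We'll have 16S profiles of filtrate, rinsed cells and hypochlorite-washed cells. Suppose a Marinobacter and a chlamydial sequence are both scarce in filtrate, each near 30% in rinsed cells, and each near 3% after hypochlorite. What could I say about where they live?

Identical declines invite an identical explanation. But a removal assay records only that signal was lost, and several histories end that way: the organism was all outside, or it was inside and the treatment reached it, or it lives inside while most of its offspring wait outside.

Either sequence could belong to an attached bacterium stripped off by bleach. Chlamydiae, though, replicate only within eukaryotic cells. If I wrote "both are external", I could be erasing an endosymbiosis.

A fall from about a third of reads to below 5% does occur in a bacterium that inhabits algal cells. Damage to internal DNA and an abundant extracellular stage are possible reasons, neither proven. So I'd give the percentages, call both taxa closely associated, and leave their locations unresolved, listing all three explanations. I'd add that ancestry favours internal replication for the chlamydia. To go further I'll need 18S sequencing, in case another eukaryote is its real host, and confocal stacks with a specific fluorescent probe and antisense control for each taxon.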